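How can a bigger database identify fewer peptides? Each mass spectrum is awarded to one best-scoring sequence. Admit doubtful predictions, and wrong sequences of equal mass win spectra from the true ones. Whenever a supply is fixed, new claimants can make existing ones look worse.

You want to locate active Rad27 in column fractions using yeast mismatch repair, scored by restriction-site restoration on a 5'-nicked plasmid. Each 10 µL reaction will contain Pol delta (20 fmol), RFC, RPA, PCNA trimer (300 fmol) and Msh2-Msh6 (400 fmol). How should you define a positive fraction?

Two proteins here use one scarce partner, so either may perform worse in company.

- Spectrum: PCNA.
- True peptide: Pol delta, which restores the site by strand displacement.
- Rival sequence: Msh2-Msh6, although here competition is unproven.

A threshold set with polymerase and its accessory factors would thus be too high, rejecting useful fractions. But this rival should stay in, because it clears the background.

In slight excess over PCNA, Msh2-Msh6 almost eliminates displacement through its PCNA interaction, without needing to bind the mispair. Product returns with Rad27 or Exo1. Set the threshold using Msh2-Msh6 plus column buffer, and include 5 pmol Rad27 as a positive control. Accept fractions giving both normal-sized fragments above that threshold, since polymerase-only product has one fragment slowed by a flap.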